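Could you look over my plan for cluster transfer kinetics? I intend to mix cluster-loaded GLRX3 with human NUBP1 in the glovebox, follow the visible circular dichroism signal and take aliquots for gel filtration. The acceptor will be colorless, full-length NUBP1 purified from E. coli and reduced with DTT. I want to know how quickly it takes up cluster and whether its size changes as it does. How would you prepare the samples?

You could end up reporting that NUBP1 is a permanent dimer, with a rate measured on the wrong starting form. It can purify fully dimeric with essentially no cluster, even anaerobically, and that dimer withstands 5 mM DTT. Chelator-treated NUBP1 is a monomer, and it dimerizes when GLRX3 delivers a cluster that bridges the C-terminal cysteines. Put your effort into the acceptor first.

1. Hold the protein overnight at room temperature in 25 mM MOPS, pH 7.0, containing 100 mM pyridine-2,6-dicarboxylic acid (PDC). Incubate a second portion with salt of equivalent ionic strength instead.
2. Compare both with untreated stock by gel filtration in 5 mM DTT, loading equal concentrations. Monomer unique to the PDC sample is your working acceptor, although calling it metal-free would take a metal analysis. With any other outcome, investigate folding, free thiols and leftover metal before continuing.
3. Change both shared cysteines to alanine and verify the mutant's fold. It remains monomeric even with its separate N-terminal site loaded, so it helps you tell uptake from pairing.
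4. Remove the PDC and try chemical loading on treated protein and mutant. Use 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to a 12-fold excess of FeCl3 and Na2S, overnight at room temperature in the glovebox. Leave sulfide out of one reaction. Dimer that needs both sulfide and the intact site can be attributed to cluster. If iron suffices, let the GLRX3 reaction settle the question.
5. Desalt and determine size, iron and sulfide without delay. The bridging [4Fe–4S] cluster is lost over hours even in the box, so do not queue your kinetic aliquots either. Expect chemical loading to dimerize a bit more than half the protein. Brown color does not demonstrate a filled bridge, as most of these dimers apparently carry only N-terminal clusters.

Once chelation and mutation both give monomer, run your kinetics on the treated wild type, with the PDC removed before it meets GLRX3.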